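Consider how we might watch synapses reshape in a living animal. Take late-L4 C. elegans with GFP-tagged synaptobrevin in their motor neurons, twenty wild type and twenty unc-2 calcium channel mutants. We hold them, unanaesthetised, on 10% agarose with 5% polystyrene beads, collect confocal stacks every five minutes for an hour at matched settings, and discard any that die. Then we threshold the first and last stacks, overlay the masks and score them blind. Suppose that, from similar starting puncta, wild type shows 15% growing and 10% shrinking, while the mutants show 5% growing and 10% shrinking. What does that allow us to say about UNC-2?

Over the hour, each punctum is illuminated for thirteen stacks, and some of its GFP will bleach. That could pull its edges below threshold and contribute to the 10% scored as shrinking. To explain the growth difference, however, bleaching would have to be substantially stronger in the mutants. With the same fluorophore, matched settings and similar starting puncta, that is unlikely, and it should also increase mutant shrinkage, which is unchanged.

Meanwhile, the worm lies pressed against a stiff pad, without food but with its synapses free of anaesthetic. A wild-type animal may strain more than a sluggish unc-2 mutant, disturbing the mask overlay. Such errors should inflate both apparent growth and shrinkage, though, whereas the ten-point excess is confined to growth. Restraint, hunger and the approaching moult may also quieten the animal, but both genotypes meet these conditions at the same stage, and dampened wild-type activity would more likely narrow the difference than create it.

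The reasonable reading is that UNC-2 promotes the enlargement of presynaptic vesicle clusters in late-L4 motor neurons. Under these conditions, growth events are about a third as frequent in the mutants, with no detectable change in shrinkage, and some growth persists. The absolute percentages depend on thresholding and bleaching, but the comparison stands. It concerns synaptobrevin-labelled clusters and leaves open whether UNC-2 acts through local calcium entry or through its wider effects on transmission.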